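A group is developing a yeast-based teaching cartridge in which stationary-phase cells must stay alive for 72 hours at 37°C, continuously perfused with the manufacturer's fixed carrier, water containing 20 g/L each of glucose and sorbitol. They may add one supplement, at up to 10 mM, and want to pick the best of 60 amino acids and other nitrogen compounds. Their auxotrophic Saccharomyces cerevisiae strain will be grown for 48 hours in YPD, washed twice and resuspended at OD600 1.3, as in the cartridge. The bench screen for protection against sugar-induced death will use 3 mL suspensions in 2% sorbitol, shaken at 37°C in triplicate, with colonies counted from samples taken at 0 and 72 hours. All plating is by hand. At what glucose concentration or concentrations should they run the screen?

The cartridge fixes glucose at 20 g/L, so that is my starting point. Sixty compounds in triplicate at two times already means 360 samples before dilutions and controls, and a second concentration would have to justify doubling that.

Glucose is the trigger for death, but it is also consumed, and a tube doesn't replace it as perfusion does. Could it run out? Assuming a typical 0.4 g dry weight per litre per OD unit, I have about 0.5 g/L of cells. Exhausting 20 g/L in 72 hours takes roughly 0.55 g per gram of cells per hour, which is within reach of fermenting yeast. Dying or nitrogen-starved cells should slow well below that, but a nitrogen supplement may sustain uptake. There is therefore a risk that some compounds look good partly because the challenge ends early.

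Would more glucose fix that? At something like 100 g/L, I would add osmotic stress and allow much more ethanol to accumulate, so I might rank compounds against stresses the cartridge never imposes. A lower concentration would only run out sooner. Also, sugar-induced death at 37°C typically gets under way within hours, well before likely depletion, so the matched concentration should still separate protectors from failures. Any doubt can be settled on the few leaders.

Sorbitol is barely used by most laboratory strains and matches the carrier, so it needs no adjustment. The supplements could feed growth and inflate counts, but without vitamins, phosphate or other salts, an auxotroph has little scope to multiply. They can also shift pH in this unbuffered liquid, though another glucose level wouldn't resolve that.

I'd run the screen at 20 g/L glucose only, alongside the 2% sorbitol, and I'm fairly confident in that choice. At 72 hours I'd test the leading tubes with a glucose strip, and retest any that are nearly exhausted with regular replacement of the supplemented carrier before picking the winner.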